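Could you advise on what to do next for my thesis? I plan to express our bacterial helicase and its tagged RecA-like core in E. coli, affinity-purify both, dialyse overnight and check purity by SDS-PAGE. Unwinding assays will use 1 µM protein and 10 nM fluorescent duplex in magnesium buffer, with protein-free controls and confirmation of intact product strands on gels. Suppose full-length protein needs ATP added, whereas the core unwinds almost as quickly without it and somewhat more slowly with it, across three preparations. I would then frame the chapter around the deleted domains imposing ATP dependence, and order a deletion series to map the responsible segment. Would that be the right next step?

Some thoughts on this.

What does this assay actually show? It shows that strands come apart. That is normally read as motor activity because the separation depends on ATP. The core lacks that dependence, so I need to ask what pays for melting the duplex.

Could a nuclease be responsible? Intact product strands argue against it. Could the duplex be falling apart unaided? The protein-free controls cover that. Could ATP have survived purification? Free ATP should dialyse away, but bound ATP need not. With a hundred proteins per duplex, even partial occupancy would leave nucleotide far in excess of DNA. Three preparations made the same way would all share it.

Don't the full-length result and the slowing by ATP exclude that? One would think so, but experiment suggests otherwise, on limited evidence. A truncated core can apparently retain enough nucleotide after overnight dialysis to unwind rapidly, even when the full-length protein does not and added ATP inhibits. Longer dialysis can restore the ATP requirement.

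How would you check? Read A260/A280 for each construct against its dialysis buffer. About 0.6 is clean, while near 1 suggests bound nucleotide or nucleic acid. Dialyse the core against fresh buffer until the ratio settles near 0.6, and confirm on a gel that it is intact. If the ratio stays high, test for nucleic acid. Then assay the original and redialysed samples at equal protein concentration, each with and without ATP.

Activity that disappears and returns with ATP supports carryover. Loss under both conditions suggests damaged protein. Activity that survives depletion would make melting by single-strand binding the next suspect.

So the deletion series is premature. Do this test first, and frame the chapter around its result.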